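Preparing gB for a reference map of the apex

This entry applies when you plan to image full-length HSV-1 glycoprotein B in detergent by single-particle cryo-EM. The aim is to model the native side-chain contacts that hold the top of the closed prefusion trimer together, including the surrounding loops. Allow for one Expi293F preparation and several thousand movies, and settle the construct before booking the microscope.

1. Choose wild type, omitting H516P and N511P. Each of these "stabilizing" prolines traps open, primed gB, whereas wild type is about three-quarters or more closed.
2. Reserve the proline-free S392C/A527C disulfide for projects needing uniformly closed particles, because it distorts the residue 392 loop.
3. Subclassify in 3D against closed and open wild-type models, since roughly a tenth of particles will be open and another tenth postfusion.
4. Refine the class with straight, tightly bundled central helices and a sealed apex, and build your contacts from that map.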